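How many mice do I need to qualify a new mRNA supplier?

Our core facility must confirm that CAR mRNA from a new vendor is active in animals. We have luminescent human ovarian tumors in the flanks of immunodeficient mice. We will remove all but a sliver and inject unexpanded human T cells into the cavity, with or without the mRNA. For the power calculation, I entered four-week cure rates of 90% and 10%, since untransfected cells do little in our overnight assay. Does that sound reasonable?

The 10% is the risky number. Unexpanded control cells placed on a tiny remnant can cure roughly 80–100% of mice, so good mRNA could fail your test.

Qualify it on the change in log luminescence from the postoperative baseline during days 2–8, imaging every other day, with donor-matched controls. You need about 16(σ/Δ)² + 1 mice per arm, where σ is that change's standard deviation and Δ is the difference sought. About five days of expansion may also lessen control cures. These expectations rest on limited glioblastoma work, so use a pilot to find σ and when your controls start regressing.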